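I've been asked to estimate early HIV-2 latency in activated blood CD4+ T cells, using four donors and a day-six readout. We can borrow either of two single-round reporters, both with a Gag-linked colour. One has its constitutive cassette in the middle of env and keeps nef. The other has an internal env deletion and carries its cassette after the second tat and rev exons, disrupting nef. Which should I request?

The first seems to sacrifice less, but that assumes the replaced stretch does only one thing. Where functions rest on shared structure, altering it for one can impair another. I remember the BRAF mutation used to prevent kinase pairing: it also weakens binding of certain inhibitors, so a lost drug response gets attributed too readily to pairing.

What else is the middle of env? It's the intron separating the tat/rev coding exons. In HIV-1, a constitutive promoter cassette there can deplete both proteins despite leaving their exons untouched. Less transcription and less export of Gag RNA mean more cells scored as latent. I could end up crediting HIV-2 with a quietness that belongs to the reporter.

The HIV-1 evidence is mixed, and extending it to HIV-2 is just a suspicion. Still, I'll request the downstream version and give up Nef. I'll also ask for the parent and intronic plasmids, transfect all three, and measure spliced tat/rev relative to gag. A selective shortfall in the intronic version would support my concern. Any latency comparison will use a dose series at matched total infection, because more inoculum can itself lower the silent fraction.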